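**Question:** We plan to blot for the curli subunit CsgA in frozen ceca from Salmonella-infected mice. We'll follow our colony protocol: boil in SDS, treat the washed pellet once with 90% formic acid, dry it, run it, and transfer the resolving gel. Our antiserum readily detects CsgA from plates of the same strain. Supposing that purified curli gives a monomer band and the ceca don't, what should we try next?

**Best answer:** Most people would blame the antiserum, but yours already recognizes this strain's protein.

I'd look instead at the fact that you're taking a treatment developed on exposed material and applying it to something buried. A reagent acts only on what it reaches, so an embedded target can pass for a missing one. Microscopists meet this when a fluorescently tagged receptor stays invisible inside lysosomes until detergent opens their membranes, possibly because the neutral buffer can then relieve the acidity that keeps the tag dark.

Your acid has to break fibers into subunits small enough to enter the gel, and tissue debris may shield them. That explanation is unproven, but one treatment of gut tissue can leave essentially all the detectable curli in the well. You would cut it off with the stacking gel and call the mouse negative.

So try three complete rounds. Disperse the washed pellet from 50 mg of tissue in 500 µL of 90% formic acid in a fume hood, freeze at −80°C for an hour, and lyophilize for 24 hours in acid-compatible equipment. Repeat twice with fresh acid. Transfer with the wells attached, and look for monomer at 15–17 kDa and dimer at twice that. If signal appears only in the well, give that material further rounds before scoring it.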